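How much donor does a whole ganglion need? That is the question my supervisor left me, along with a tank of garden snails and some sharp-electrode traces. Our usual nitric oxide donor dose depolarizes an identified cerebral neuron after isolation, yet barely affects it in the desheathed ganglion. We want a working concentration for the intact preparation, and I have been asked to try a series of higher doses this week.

Higher doses will not help if NO from neighboring cells already holds this response at its ceiling. I should keep the dose and lower the background. Half my ganglia will get the synthase inhibitors L-NAME (1 mM) and 7-nitroindazole (100 µM), starting with one to two hours, and half will get matching vehicle. If the donor's after-minus-before shift grows toward the isolated-cell value with inhibitors relative to vehicle, our dose was adequate all along. I cannot assume this species releases that much NO, so I will find out before escalating or blaming synapses.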